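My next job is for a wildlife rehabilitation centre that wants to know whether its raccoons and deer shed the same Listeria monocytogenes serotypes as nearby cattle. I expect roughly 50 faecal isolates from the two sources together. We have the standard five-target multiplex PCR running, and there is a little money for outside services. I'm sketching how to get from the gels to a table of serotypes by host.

A table copied straight from the gels could overcount 1/2b and miss 4b or 1/2a in the wildlife. Serotype 4b strains of ST782 and some 1/2a strains give only prs and LMOf2365_2059, exactly like 1/2b. They are known from US wildlife, so I should check for them here. Their markers don't match their antigens, which means fresh colonies or a second PCR would just reproduce the error.

I'll therefore log profile and serotype separately and spend the money on the 1/2b profiles, wildlife first. Sequencing will let me cluster them with references of known serotype by core-genome multilocus sequence typing, ignoring the software's PCR-serogroup call. Serology would also do, provided it includes O antisera to distinguish 4b and H antisera to distinguish 1/2a. Any isolate independently placed in an established 1/2b clone, such as ST5, can be accepted.

I can't adjust the totals arithmetically, since the fraction of wrong 1/2b calls is unsettled. I'll compare hosts using the verified results and list the leftovers as "1/2b PCR profile, serotype unconfirmed."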